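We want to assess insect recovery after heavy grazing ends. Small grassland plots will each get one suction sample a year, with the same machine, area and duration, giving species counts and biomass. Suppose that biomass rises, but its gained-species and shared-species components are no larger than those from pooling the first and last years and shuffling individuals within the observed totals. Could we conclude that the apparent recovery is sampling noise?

Greater effort could mimic recovery, but yours is constant. What matters is that your benchmark is given the outcome in advance, and a benchmark containing an effect will match it even when it is real. Your shuffles keep the larger final catch. If every species doubled, they would reproduce the whole increase, so agreement with them is no reason to dismiss recovery. It speaks only to relative abundances.

To answer your question, randomly split each year's individuals into halves A and B, drawing A's size from a Poisson distribution with a mean of half the catch. Partition each half against the other to establish what happens over zero years. Then compare those halves across years, A with A and B with B. Gains or shared-species biomass that climb away from the zero-year values as the interval lengthens would support recovery.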